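**Virus status of incoming cells**

Plaque tests are intended to show which bacteria a phage can reproduce in. A plaque, or clear patch, appears only if successive infections spread through the bacterial lawn. Phages can make progeny without achieving this, so the list of hosts comes out short.

The standard assay for cytochrome P450 enzymes similarly counts only molecules that are first reduced and then bind carbon monoxide. With CYP11B1, which resists full reduction, perfectly good enzyme stays invisible and the stock seems more dilute than it is.

Each method attaches an extra condition to being counted.

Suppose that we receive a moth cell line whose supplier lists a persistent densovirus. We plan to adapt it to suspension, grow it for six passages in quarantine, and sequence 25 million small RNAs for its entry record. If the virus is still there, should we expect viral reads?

This record also has a condition attached: the cells must act on the target before we can see it. Targets left untouched go unreported. Processing by silencing pathways stands where plaque spread and reduction stood, so we might wrongly decide that adaptation had cleared the virus.

Reads may appear, but are not assured. Infected mosquito stocks can lack densoviral small RNAs even when other stocks of their line make them abundantly. In moth cells we can only suspect this. Unlike incomplete reduction, it cannot be fixed in the assay tube, so test directly.

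1. Log a library without viral reads as "undetermined".
2. Run RT-PCR on this stock's random-primed cDNA, with two viral amplicons and a host control.
3. Compare untreated, DNase-treated and RNase-treated aliquots. DNase-resistant signal requiring reverse transcriptase indicates transcripts, while RNase-resistant signal indicates DNA.
4. Accept a confirmed positive over an empty profile, and reserve "virus not detected" for a controlled negative.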